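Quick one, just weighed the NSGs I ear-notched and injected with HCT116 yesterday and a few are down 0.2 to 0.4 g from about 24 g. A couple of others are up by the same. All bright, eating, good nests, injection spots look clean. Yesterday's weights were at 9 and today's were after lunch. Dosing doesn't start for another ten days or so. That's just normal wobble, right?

Yes, that's normal wobble. A change of 0.2 to 0.4 g is only about 1 to 2% of a 24 g mouse, which a meal, a drink or a full bladder can account for. Mice also eat mostly overnight and tend to get a little lighter through the day, so morning and afternoon weights won't quite match. With changes in both directions, good nests and clean injection sites, there's nothing to fix.

For the ten days before dosing, I'd keep it simple:

- Weigh two or three times a week, or as your protocol specifies, on the same balance at roughly the same time of day.
- Start feeling for tumors around day five to seven, assuming these are subcutaneous, since HCT116 can come up quickly in NSGs.
- Take a fresh weight at randomization, and use that for dose calculations and as your treatment baseline.

I'd only look more closely at a mouse that dropped around 5% (about 1.2 g), kept falling over successive weighings, or became hunched or quiet. Today's numbers can just go in the log.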